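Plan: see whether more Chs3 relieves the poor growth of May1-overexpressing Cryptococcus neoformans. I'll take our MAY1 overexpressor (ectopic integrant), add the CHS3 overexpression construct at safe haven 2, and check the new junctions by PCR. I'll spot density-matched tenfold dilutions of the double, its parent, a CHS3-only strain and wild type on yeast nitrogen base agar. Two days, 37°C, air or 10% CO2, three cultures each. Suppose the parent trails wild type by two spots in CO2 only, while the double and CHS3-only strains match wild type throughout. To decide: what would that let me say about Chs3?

Each spot is a tenfold step, so trailing by two means roughly a hundredfold more inoculum is needed for comparable visible growth. The double is built directly from that parent, so comparing them isolates the added CHS3 construct. The CHS3-only strain checks for a general growth boost.

Could the MAY1 insertion site explain the result? Parent and double carry the same insertion, so any effect on expression or neighbouring genes is shared and cannot explain their difference. For the site to cause the original defect, it would have to disturb a gene giving a CO2-specific weakness that extra Chs3 also happens to correct, which is an unlikely coincidence.

I could therefore say that CHS3 overexpression suppresses the MAY1 overexpressor's growth defect in 10% CO2 at 37°C, restoring wild-type growth at this assay's resolution without visibly improving growth alone. That supports Chs3 function becoming limiting when May1 is in excess. Whether May1 cleaves Chs3 directly is a separate question, since compensation through the cell wall would also give rescue.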